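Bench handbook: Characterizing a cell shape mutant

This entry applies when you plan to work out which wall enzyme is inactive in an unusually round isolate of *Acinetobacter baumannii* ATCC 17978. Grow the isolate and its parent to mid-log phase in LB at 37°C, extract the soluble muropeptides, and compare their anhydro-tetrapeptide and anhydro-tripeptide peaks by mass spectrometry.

A quick verdict of "missing carboxypeptidase" could misidentify a transpeptidase mutant, because LdtAb loss also raises anhydro-tetrapeptide and lowers anhydro-tripeptide.

1. Locate UDP-MurNAc-pentapeptide in your spectra to show that precursors are detectable.
2. Look for UDP-MurNAc-tetrapeptide, because it piles up without the carboxypeptidase ElsL but not without LdtAb alone.
3. If it has built up, block import and assay the purified candidate, since failed trimming is the right lead.
4. If only the fragments have shifted, profile the wall before naming a reaction. Pursue LdtAb if 3-3 cross-links and tripeptide stems are gone.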